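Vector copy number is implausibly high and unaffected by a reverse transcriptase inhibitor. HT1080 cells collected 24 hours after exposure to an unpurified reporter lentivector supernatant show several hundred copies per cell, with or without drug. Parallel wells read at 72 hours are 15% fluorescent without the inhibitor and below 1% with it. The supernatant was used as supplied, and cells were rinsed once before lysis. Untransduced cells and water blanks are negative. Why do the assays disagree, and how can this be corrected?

The qPCR is almost certainly counting transfer plasmid left over from vector production. Unpurified supernatant contains plenty, one rinse won't remove it, and it is unaffected by the inhibitor. The fluorescence reflects real transduction, and 15% positive cells implies only about 0.16 expressing copies per cell, far too few to see against that background.

To confirm this, test your existing DNA for a plasmid backbone target, such as the bacterial resistance gene. Similarly high levels with and without drug would settle it.

Next time, treat the supernatant with Benzonase at about 50 U/ml with 1 to 2 mM magnesium chloride for 30 to 60 minutes at 37 °C. Remove the inoculum after overnight exposure, wash three times, and passage the cells for 10 to 14 days before extraction. The wait dilutes both residual plasmid and unintegrated vector DNA, which also inflates early counts. Normalise to a genomic reference such as RPP30, and keep the inhibitor control, which should now be near background.

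If you need an earlier result or background persists, use Alu-anchored PCR for relative integration, or an assay specific to the LTR arrangement formed by reverse transcription. Meanwhile, you can calculate functional titre from the fluorescence, as 15% is within the roughly linear range.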